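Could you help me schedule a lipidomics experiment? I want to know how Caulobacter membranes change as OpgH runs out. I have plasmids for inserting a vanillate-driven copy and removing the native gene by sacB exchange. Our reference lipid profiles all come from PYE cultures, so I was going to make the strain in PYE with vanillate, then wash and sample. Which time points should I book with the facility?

Hold the booking until you have the strain, and make it in M2G. Construction in PYE may give you no deletions even with vanillate present. The completed strain grows normally in induced PYE, so your reference profiles remain useful. PYE's low osmolarity is a plausible culprit, though that has not been established.

1. Put 0.5 mM vanillate in M2G for every broth and plate, including electroporation recovery, integrant selection, outgrowth, sucrose selection and patches. Budget three to five days for each plating at 30°C.
2. Genotype roughly 24 sucrose-resistant colonies that have lost the plasmid marker, priming outside the homology arms. Zero hits suggests a frequency under about 12%. At that point, examine your medium and complementing copy instead of expanding the screen.
3. Verify vanillate dependence with dilution spots and microscopy.
4. Move the confirmed strain into PYE with vanillate, wash, and split it into induced and uninduced cultures.

Expect bulging near the stalked pole after around five hours without inducer. Pilot harvests at zero, two and five hours, with matched induced samples, before fixing the facility dates.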